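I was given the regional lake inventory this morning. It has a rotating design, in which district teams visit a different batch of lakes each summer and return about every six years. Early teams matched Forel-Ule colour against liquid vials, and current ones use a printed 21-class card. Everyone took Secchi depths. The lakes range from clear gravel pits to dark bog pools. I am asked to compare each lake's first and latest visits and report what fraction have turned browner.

Paired differences would be quick, but they assume both visits had the same colours on offer. Those vials came as two sets, Forel for 1-11 and Ule for 12-21. If a team had just Forel, an unchanged bog pool could go from 11 to 18, and I would count it as browning. Neither number would trip a range check. I need to settle this before filtering outliers, which could remove the rare correct early values.

First I'll see whether anyone numbered the Ule vials separately, then blank whatever lies outside 1-21. Single lakes have too few visits, so I'll pool those that shared a district's kit. For each summer I want class counts, the maximum, and the shares of blanks, elevens and values from 12 upwards.

A summer spent on clear lakes would lack high classes anyway, so the real test is the same table for turbid visits. I'll try Secchi depths up to 2 m, then move that limit to where the cards commonly give Ule classes. I should keep green, bloom-prone lakes in mind, since they can be murky below class 12.

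My expected count is n × p, the summer's turbid visits times the fraction of comparable card readings reaching 12. If it is large and I see next to none, I'll mark that summer as probably capped. I don't need an equipment memo, although crowding at 11 or extra blanks would make me surer.

Each district's usable record starts when high classes turn up consistently, rather than at one stray 15. Capped summers go entirely, or my baseline would favour clear lakes. If too few pairs remain, I'll switch to Secchi depth, watching for whole-metre rounding in the darkest pools.

All this is inference, so I'll compare periods at matching lake, season and transparency. A ceiling lifting across a whole district at once would point to the kit. I'll report the browning fraction with and without the excluded summers.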